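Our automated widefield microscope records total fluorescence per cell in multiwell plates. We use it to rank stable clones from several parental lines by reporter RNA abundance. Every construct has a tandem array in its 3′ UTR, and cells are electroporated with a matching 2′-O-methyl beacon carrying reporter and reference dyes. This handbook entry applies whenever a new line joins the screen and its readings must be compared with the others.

Loading extra probe for brighter wells can distort the ranking, because these beacons raise target mRNA and protein in some lines and not others. Qualify each line as follows.

1. Electroporate doses spanning 0.05-5 µM, plus a probe-free control. Fix a portion at 5 hours for coding-region single-molecule FISH, which locates transcripts independently of the beacon.

2. Collect high-resolution stacks, find spots in three dimensions in each channel separately, and pair them. Calculate matched/FISH spots and matched/beacon spots. Only the former exposes missed transcripts.

3. Run two-color FISH on the same RNA to set a realistic ceiling, expecting roughly three-quarters agreement. Note the dose at which beacon detection stops improving, since more probe adds only risk.

4. Measure mRNA by quantitative RT-PCR and protein by flow cytometry against the probe-free control, both at plate-reading time and at 24 hours. This is the decisive check, because beacons and FISH can agree closely on an inflated RNA pool.

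5. Adopt the lowest plateau dose that leaves both measurements unchanged. Begin around 0.4-0.8 µM. Susceptible lines can show increases from about 1.6 µM, so flag earlier high-dose plates from susceptible or untested lines. These limits rest on narrow evidence, so repeat the checks for other arrays, chemistries or delivery methods.

6. Read plates between 30 minutes and 5 hours after loading. By the next day, expect to miss about half the transcripts, perhaps because division dilutes the probe.

7. Subtract autofluorescence, then calculate signal = reporter − (reference × R). R is the reporter-to-reference ratio of unbound probe under identical imaging conditions, so this removes the contribution of free beacon.

8. Confirm the ranking with spot counts, because whole-cell signal is only semiquantitative. Short arrays and endogenous RNAs need their own validation, since visible signal does not establish accurate counting.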